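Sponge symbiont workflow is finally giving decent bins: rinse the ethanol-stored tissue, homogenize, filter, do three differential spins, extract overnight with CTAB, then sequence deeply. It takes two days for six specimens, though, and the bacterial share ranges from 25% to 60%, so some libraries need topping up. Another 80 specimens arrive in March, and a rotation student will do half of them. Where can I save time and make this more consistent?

I'd cut to two spins, shorten the lysis and measure the bacterial share before deep sequencing. Some of that spread is probably biological, so adjusting depth will be easier than eliminating it.

1. Test the changes first on six specimens split between the old and new protocols. Compare bacterial share and recovery of your key bins, since a higher share can hide the loss of a symbiont.
2. Standardize the input. Use the same blotted mass, perhaps 0.5 g, from the same tissue layer, with three five-minute rinses in calcium- and magnesium-free seawater. Fix the buffer volume, homogenizer speed, time and filter size.
3. Try one clearing spin at about 300 × g for five minutes, then pellet at 10,000 × g for 15 minutes, both at 4 °C. Check the first pellet under the microscope for large or filamentous symbionts.
4. Freeze the pellets at −80 °C and extract in batches of 12 to 24. Split each pellet beforehand, so a failed extraction doesn't mean starting over.
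5. Replace the overnight incubation with one to two hours of CTAB and proteinase K at 56 °C. Also try PowerSoil Pro, which is easier to teach and fine for short reads. Keep CTAB for long reads or very slimy species.
6. Sequence all libraries shallowly, at about half a million pairs each, and estimate the bacterial share using your existing bins, provided the sponge species are the same. Then repool accordingly: a 25% library needs 2.4 times the reads of a 60% one. If the extra run is slow to arrange, use a 16S-to-host qPCR ratio calibrated on your old extracts.

Have the student process three or four practice specimens alongside you, then divide species and sites evenly between you, with a blank in every batch.

It's also worth pricing direct extraction from whole tissue. If a trial gives around 20% bacteria or more, extra sequencing may cost less than enriching 80 specimens.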